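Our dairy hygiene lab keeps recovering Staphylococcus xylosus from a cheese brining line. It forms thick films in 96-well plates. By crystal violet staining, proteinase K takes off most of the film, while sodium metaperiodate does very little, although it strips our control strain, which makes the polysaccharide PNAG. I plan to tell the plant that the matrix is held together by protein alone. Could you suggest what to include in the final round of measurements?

Include dispersin B, an enzyme that cuts PNAG. So far you can report only that protein contributes and that the role of PNAG is undetermined.

In S. epidermidis, a film can require both polymers and still survive periodate, probably because oxidation opens sugar rings without severing the chain. A responsive control strain does not exclude this. Labs differ on how often it happens, with some never seeing it, and whether it extends to your species needs checking.

Set up washed replicate films for dispersin B at 20 µg/ml for 30 minutes at 30°C. Repeat your two treatments beside them, giving each reagent its own buffer control. After staining and subtracting blanks, compute percentage loss as 100 × (1 − treated/control), and compare it with well-to-well variation and films of known PNAG dependence. Also dot blot a cell extract with anti-PNAG antibody.

If both enzymes detach the film, tell the plant it is mixed. With a positive blot, that also confirms periodate missed PNAG. Call it PNAG-independent if only the protease works and the blot is negative.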